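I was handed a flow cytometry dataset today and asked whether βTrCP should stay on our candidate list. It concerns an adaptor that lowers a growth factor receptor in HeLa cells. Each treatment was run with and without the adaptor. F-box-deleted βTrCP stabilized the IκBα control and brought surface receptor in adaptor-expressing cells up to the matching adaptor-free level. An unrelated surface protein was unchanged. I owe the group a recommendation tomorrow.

The receptor itself came back to the surface. This construct can mislead when it protects a control but leaves the target down, because such a failure cannot exclude βTrCP. That outcome would have sent me to a double knockout with separate paralog add-backs. Here I have no failed rescue to explain.

I will divide the signal without adaptor by the signal with it for each treatment and report the shift toward one. βTrCP stays on the list. The data support its involvement, though they do not establish direct ubiquitination.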